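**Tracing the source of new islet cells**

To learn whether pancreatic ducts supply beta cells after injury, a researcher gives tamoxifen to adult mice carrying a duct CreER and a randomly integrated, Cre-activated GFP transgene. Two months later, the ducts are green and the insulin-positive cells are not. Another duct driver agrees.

Drivers sharing a reporter also share its failures. CAG-CAT-EGFP illustrates this: under P0-Cre or Wnt1-Cre it can label surrounding cells but omit postnatal olfactory neurons, some of which P0-Cre labels through ROSA26-lacZ. That pattern is not universal across laboratories, so check the pancreas directly.

Repeat the trace with a ROSA26-targeted reporter using another promoter. For each reporter, require near-complete beta cell labelling at the harvest age after germline recombination. Separately, require efficient duct recombination after adult induction. Only then do dark beta cells argue against a duct origin.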